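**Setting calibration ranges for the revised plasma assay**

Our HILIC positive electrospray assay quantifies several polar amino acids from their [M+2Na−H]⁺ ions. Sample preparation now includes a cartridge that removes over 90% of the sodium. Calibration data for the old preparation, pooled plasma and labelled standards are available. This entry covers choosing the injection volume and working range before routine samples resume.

1. Do not inject more in anticipation of weaker adducts. Desalting can strengthen them, probably by relieving suppression while leaving enough sodium.
2. Locate sodium at m/z 226.95, because elution order guides the prediction. Expect gains for polar amino acids after it, and losses only for the earliest, least polar ones.
3. Compare absolute areas in matched old and new extracts before choosing the volume, because evidence for this pattern is limited.
4. Run eight spiked levels, requiring at least five within ±15% of nominal, because adduct responses can saturate.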